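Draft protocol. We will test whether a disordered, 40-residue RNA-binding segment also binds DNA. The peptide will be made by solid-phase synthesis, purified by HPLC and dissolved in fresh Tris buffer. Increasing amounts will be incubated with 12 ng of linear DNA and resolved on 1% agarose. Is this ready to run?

Comments. A molecule with a natural partner is being tested against a second one. If the first comes along from the source material, it can interfere and make the response falsely small. Vaccine assays suffer a related carry-over, in which a preservative follows the sample onto the antibody plate and depresses the signal. With bacterially expressed RNA-binding proteins, host RNA can hide DNA binding even after SDS gel purification.

That needs a source of RNA, and a chemically assembled peptide has never met a cell or a lysate. Proceed as drafted.

1. Prepare a twofold peptide dilution series.
2. Incubate with DNA for 30 minutes at 37°C.
3. Run beside DNA-only and peptide-only lanes, and score the loss of free probe.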